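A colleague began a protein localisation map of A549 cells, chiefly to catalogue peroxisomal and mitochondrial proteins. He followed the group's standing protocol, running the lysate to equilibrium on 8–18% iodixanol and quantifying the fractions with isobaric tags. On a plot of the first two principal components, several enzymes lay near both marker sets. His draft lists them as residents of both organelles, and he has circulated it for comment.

The customary approach trusts a gradient to resolve everything, but organelles banding at similar densities give similar profiles. Proximity to both marker sets therefore does not establish dual residence.

He should first inspect later components. Using full profiles, he should then divide the mean Euclidean distance between the marker sets by each set's mean internal distance. Values near one mean poor resolution.

If resolution is poor, I recommend differential centrifugation, which can pull this pair well apart, probably because sedimentation scales with diameter squared. He should make a gentle, detergent-free homogenate in isotonic sucrose, clear it at 200 × g, and take nine sequential pellets up to about 120,000 × g. These and the supernatant go into one multiplex, with each protein's values scaled to total one. The likely cost is weaker peroxisome/endoplasmic reticulum (ER), ER/plasma membrane and lysosome/mitochondrion separation.

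A small marker run should come first, as this advantage is known from a single human line and laboratories get differing results. Nor should he dismiss iodixanol altogether: after pelleting, denser gradients resolve mouse liver peroxisomes from the lighter mitochondria.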